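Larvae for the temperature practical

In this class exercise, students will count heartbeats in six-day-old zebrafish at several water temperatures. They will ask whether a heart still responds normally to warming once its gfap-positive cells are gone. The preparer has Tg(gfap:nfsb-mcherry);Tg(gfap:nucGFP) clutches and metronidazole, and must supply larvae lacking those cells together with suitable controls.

1. Inject light-protected 10 mM metronidazole into the caudal vein on days 3 to 5, giving controls DMSO. Injection ablates the cardiac cells, whereas immersion relies on a promoter that also targets the central nervous system.
2. Keep only larvae with weaker heart mCherry and control-level retinal mCherry. Check each one, since retinal sparing rests on scant imaging of possibly preselected fish.
3. On day 5, laser-ablate those cells in untreated siblings, targeting gfap-negative heart sites in controls, to exclude drug and neural effects.
4. Supply all four groups, and have students report changes common to both ablations.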